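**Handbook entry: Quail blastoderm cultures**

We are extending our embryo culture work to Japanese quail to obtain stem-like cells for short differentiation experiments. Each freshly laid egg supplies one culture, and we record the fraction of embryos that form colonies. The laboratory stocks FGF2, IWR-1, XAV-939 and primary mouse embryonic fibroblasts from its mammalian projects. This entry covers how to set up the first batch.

1. **Obtain STO feeders first.** In this medium, primary mouse fibroblasts support colonies from roughly a tenth of chicken embryos, while STO supports most. Combining inhibitors does not close that gap.
2. **Pilot both feeders with spare quail eggs.** The evidence comes from chicken, and quail may rank them differently.
3. **Inactivate feeders with 10 µg/mL mitomycin C for two hours, then wash.** This prevents overgrowth. Plate them on 0.1% gelatin a day ahead so they attach.
4. **Seed one gently dissociated area pellucida per well of a 24-well plate.** Separate wells let you score each embryo.
5. **Feed daily with IWR-1, XAV-939 and 4 ng/mL FGF2.** Mammalian FGF2 doses make chicken cells harder to passage.
6. **Divide embryos giving flat, stem-like colonies by embryos seeded.** This identifies the better feeder. Check pluripotency gene expression too, because appearance can mislead.
7. **Passage after two to three days, using Accutase for five to seven minutes and fresh feeders.** Start experiments promptly, since the cultures may survive only several passages.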